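When a reagent has an effect, how do you know that the named ingredient caused it?

Empty plasmid DNA, purified from bacteria, can slow mouse tumours when injected repeatedly, even after passing an endotoxin test. Detergent extraction largely removes the effect without altering the sequence, so a bacterial contaminant is probably responsible.

Gold nanoclusters grown in the protein albumin glow slightly less if the albumin has been defatted. Some of the brightness that seems due to the protein comes from the fatty acids that ordinarily travel with it.

Both materials bring active companions from their biological source, in amounts that depend on processing.

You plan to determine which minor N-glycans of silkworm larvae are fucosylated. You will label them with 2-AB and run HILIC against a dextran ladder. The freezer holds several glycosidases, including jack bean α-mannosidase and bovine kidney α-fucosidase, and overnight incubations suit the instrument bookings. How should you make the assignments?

A tissue-purified enzyme may also have companions whose work is credited to it.

| Named material | Companion | Effect |
|---|---|---|
| Plasmid | Probably an immune stimulant | Slower tumours |
| Albumin | Fatty acids | Brighter clusters |
| Fucosidase | Possibly another glycosidase | Lost peaks |

Kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase. Overnight, this apparently removes enough protective GlcNAc for mannosidase to erase minor glycans that have no fucose. Relying on a combined digest would therefore risk overcounting fucosylation.

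Digest separate aliquots with glucosaminidase, mannosidase and fucosidase, and keep one undigested. Sensitivity to glucosaminidase with resistance to mannosidase indicates terminal GlcNAc. Call a peak fucosylated only when its mass includes fucose (146.06 Da, against 203.08 Da for GlcNAc).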